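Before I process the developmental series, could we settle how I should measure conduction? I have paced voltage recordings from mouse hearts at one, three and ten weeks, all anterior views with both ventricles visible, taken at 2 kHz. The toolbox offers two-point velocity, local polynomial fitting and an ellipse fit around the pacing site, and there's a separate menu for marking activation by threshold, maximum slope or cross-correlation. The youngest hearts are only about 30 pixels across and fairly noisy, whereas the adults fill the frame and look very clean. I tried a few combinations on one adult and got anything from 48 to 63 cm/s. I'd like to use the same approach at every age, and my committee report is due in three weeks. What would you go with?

I'd use local polynomial fitting, with activation marked at 50% of each pixel's upstroke and interpolated between frames. Maximum slope amplifies noise, which would penalise your youngest hearts and could create a false age effect. Your 48 to 63 cm/s spread is unsurprising, since the methods sample different directions relative to the fibres.

I'd start with these settings:

- Average 10 to 20 steady paced beats aligned to the stimulus, at the same cycle length across ages if you have it.
- Apply a 3 × 3 spatial filter and minimal temporal smoothing, since heavy spatial blurring inflates velocity in small hearts.
- Fit a second-order surface over 5 × 5 pixels, moving to 7 × 7 if the vectors are erratic. If magnification changed, calibrate each setting and match the windows in millimetres as closely as you can.
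- Exclude the outer two pixels, roughly 0.5 to 1 mm around the electrode, and any breakthrough or collision zones, which give falsely high speeds.
- Before including the RV, check its upstrokes for a fast rise followed by a slower climb, probably the septum showing through the thin wall. This delays the 50% crossing and can mimic slow conduction, so if you see it at any age, keep to the LV throughout.
- Report median longitudinal and transverse velocities for each heart, using vectors within about 15° of each axis. If the youngest hearts leave too few vectors, use the median over a matched LV region at every age.

Cross-correlation is the best fallback if the young maps remain ragged, provided upstroke shapes are similar across the field. The ellipse fit is good for anisotropy when central pacing gives clean elliptical spread, but you have little room for it at one week. Keep two-point velocity as a rough check, since it overestimates whenever the line is oblique to propagation.

Before running the series, spend a day on two or three hearts per age. Check that odd and even beat averages agree, then downsample an adult to 30 pixels across and add noise to match the youngest. If its velocity holds within about 5 to 10%, freeze the settings and process everything. That comparison also makes a useful figure for your committee.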